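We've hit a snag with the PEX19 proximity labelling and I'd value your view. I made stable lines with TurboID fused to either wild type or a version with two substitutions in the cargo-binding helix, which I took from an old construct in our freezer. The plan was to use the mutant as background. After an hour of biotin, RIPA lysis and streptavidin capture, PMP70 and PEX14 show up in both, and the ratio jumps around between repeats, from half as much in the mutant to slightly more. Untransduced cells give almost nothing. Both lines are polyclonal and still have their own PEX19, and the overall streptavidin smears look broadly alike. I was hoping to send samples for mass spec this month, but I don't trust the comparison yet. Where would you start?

I'd start by sequencing the freezer construct and shortening the labelling, and hold the mass spec for now. My best bet is that your mutant still visits peroxisomes. PEX19 binds PEX3 and PEX14 through its N-terminal region, so even a true cargo-binding mutant could label PEX14 and nearby PMP70, especially over an hour.

- To reduce bystander labelling, compare 0, 10 and 30 minutes with 50 µM biotin. Include cytosolic TurboID, since untransduced cells don't control for this.
- Unequal expression or capture could explain the wandering ratio, and similar smears won't exclude either. Blot the fusions, sort for matched low expression, and check the flow-through for bead saturation.
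- The substitutions may not abolish binding. Test both fusions by detergent-free co-IP from cytosol with a freshly expressed cargo such as PMP34.

The co-IP is the quickest way to decide. If the mutant binds, replace it with a validated mutant or a cargo-domain deletion. If it doesn't, but labels PMP70 above cytosolic TurboID, you're probably seeing docking. Try labelling the cytosolic fraction's cargo instead by fractionating before capture, or disable the PEX3-binding site in both fusions.

Once a known cargo separates reproducibly, send three or four replicates of wild type, mutant and cytosolic TurboID. If none does, use cytosolic TurboID as background and interpret the hits as PEX19 neighbours.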